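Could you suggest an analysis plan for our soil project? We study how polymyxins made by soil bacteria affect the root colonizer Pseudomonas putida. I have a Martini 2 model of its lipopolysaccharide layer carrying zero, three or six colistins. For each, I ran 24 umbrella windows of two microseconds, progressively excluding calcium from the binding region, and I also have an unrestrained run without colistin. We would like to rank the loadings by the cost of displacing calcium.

Screen all 72 windows for freezing before ranking. Excluding calcium can arrest nearby sugars, ions and water in Martini 2. Colistin lowers the depletion required, which could invert your ranking despite apparent convergence.

Using each window's last microsecond, plot separate average lateral densities for calcium, core and headgroup water, and obtain the lipid A phosphates' root mean square fluctuation. Pinpoint water peaks and less motion than in your unrestrained control signal arrest. Rank only across a mobile range shared by all loadings, if one exists. Your composition may behave differently, so verify the trend in atomistic simulations.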